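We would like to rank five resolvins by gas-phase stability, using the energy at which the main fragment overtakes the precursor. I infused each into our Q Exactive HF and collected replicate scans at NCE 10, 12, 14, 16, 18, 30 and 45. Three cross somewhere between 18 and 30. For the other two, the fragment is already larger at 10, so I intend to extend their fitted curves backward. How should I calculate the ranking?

Five of your seven settings lie at or below NCE 18, where mediator spectra on an HF often hardly change. You may effectively have three energies, too few for a four-parameter curve, so the ranking could reflect the fitting more than the compounds.

Overlay the replicates at 10 and 18 for each resolvin, then acquire 20. If only 20 differs, add 22, 24 and 27. If it matches as well, move upward until you find the edge. If 10 and 18 differ, your low points carry information, so use them to place the edge lower.

Express each ion as a fraction of its scan's summed intensity. Fit precursor and fragment separately with shifted, scaled log-normal curves, using at least five energies from the edge upward. Check the residuals, and accept intersections only above the edge.

Where the fragment already dominates on the plateau, write "crossover unresolved". Those two compounds can be grouped as crossing earlier than the other three, but they cannot be ordered against each other. Extending their curves backward would give numbers that no measurement supports.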